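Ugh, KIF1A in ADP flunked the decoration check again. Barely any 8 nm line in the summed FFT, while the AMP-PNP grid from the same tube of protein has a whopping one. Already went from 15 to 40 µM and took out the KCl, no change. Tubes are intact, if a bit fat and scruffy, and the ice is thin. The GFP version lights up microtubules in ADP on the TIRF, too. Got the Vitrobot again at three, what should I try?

I suspect it's already bound, just not in an ordered way. Fat, scruffy tubes and the TIRF signal both fit ADP KIF1A hanging on to the tubulin tails by its K-loop, and the 8 nm line only reports heads held in register. More protein or less salt won't fix that, and may add disordered layers.

Before three, compare averaged width profiles or quick 2D classes from ADP, AMP-PNP and bare tubes, without selecting for decoration. Scale to the tubulin wall and judge the total density outside it, since wobbling flattens the peak. A substantial, fuzzy coat in ADP supports disorder. If they look bare, the motor is probably coming off during preparation, so apply it twice and blot immediately without washing. Very mobile heads can escape averages too, so check later by pelleting in the same ADP buffer, with and without microtubules.

At the Vitrobot, go back to 15 µM, pre-spun, with your original KCl. Freeze pairs with 1 to 2 mM MgADP, the same with about 50 mM extra KCl to thin the loose coat, and no motor. Add a pair with ADP motor treated with apyrase (about 10 U/mL for 15 minutes). If that restores the line, the nucleotide state is responsible, though those grids are now apo.

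If ADP shows a coat, stop judging it by FFT and collect a few hundred movies, expecting low resolution for the motor. Align on the lattice, symmetry expand and classify on one motor site to find any docked subset. If none emerges, report mobile binding, backed by single-molecule diffusion on the TIRF.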